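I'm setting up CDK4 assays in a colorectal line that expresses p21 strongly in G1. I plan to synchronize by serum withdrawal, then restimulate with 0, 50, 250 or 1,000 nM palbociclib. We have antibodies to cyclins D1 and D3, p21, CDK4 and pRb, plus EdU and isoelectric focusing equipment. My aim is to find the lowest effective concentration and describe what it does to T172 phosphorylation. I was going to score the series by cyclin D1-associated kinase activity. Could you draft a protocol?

Score the series on pRb phosphorylation in whole lysates. A concentration that works in cells can leave both activity and T172 phosphorylation intact in cyclin D1 precipitates, so your proposed readout could reject a good dose.

There are two reasons. The inhibitor is reversible and should be gone from washed beads. It also seems to shift active CDK4 into complexes without p21, which a cyclin antibody still recovers. Even if p21 is on most complexes in your controls, you cannot use one precipitation as a proxy for the other.

1. Run an EdU time course after adding serum, and choose a harvest before S phase begins. Five hours is a reasonable candidate.
2. Blot the dose series for phospho-pRb, such as T826, and divide by total pRb. Take the lowest concentration that clearly suppresses this ratio.
3. Prepare cultures with vehicle, with that concentration, and with roscovitine throughout stimulation. In your p21-expressing cells, roscovitine should lower cyclin-bound T172 phosphorylation, confirming that the assay responds.
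4. Portion each lysate into cyclin D1, cyclin D3 and p21 precipitations. Determine kinase activity and the amounts of CDK4, cyclin and p21 in all three.
5. Separate CDK4 in two dimensions. The most acidic form is phosphorylated on T172. Calculate phosphorylated CDK4/total CDK4 and activity/recovered CDK4. List raw recovery too, since ratios conceal movement between pools.
6. Read the results together. Expect lower cellular phospho-pRb, lower activation in the p21 precipitate, and preserved activation in the cyclin precipitates. That combination needs no dose increase. The p21 result alone is only supportive, because inhibiting CDK2 or CDK7 also produces it.
7. Clear p21 from treated lysate, verify its removal, and precipitate cyclin D1 from the supernatant. Active kinase should remain there.

These expectations rest on qualitative work in one cell line, and impaired p21 binding remains a hypothesis. Recheck them if you lengthen treatment or switch inhibitors.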